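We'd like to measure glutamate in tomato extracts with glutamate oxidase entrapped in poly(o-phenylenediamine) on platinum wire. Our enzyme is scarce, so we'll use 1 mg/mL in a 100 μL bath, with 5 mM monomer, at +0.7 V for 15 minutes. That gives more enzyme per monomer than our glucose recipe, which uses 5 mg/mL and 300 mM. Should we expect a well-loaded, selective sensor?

Your forecast rests on a ratio in the starting mixture. Such a ratio predicts the product only if both ingredients are incorporated in proportion. Where one forms a solid around the other, its absolute concentration may control the capture, and the solid can seal the surface even when capture is poor.

I would therefore expect good ascorbate blocking from your wire, but would suspect a weak glutamate response. Ascorbate from the tomatoes could then inflate your readings, and you might decide that this enzyme doesn't survive entrapment.

My grounds come from glucose oxidase, whose active loading can depend far more on monomer concentration than on enzyme supply. Its sensitivity can fall about fiftyfold between 300 and 10 mM monomer, with the barrier unchanged, yet hold steady between 5 and 1 mg/mL enzyme in the concentrated bath. Even for that enzyme, laboratories don't all agree, so I can't promise the size or direction for yours.

Split your enzyme between two small baths at 1 mg/mL, one with 300 mM monomer and one with 5 mM. Coat several wires in each, and calibrate glutamate toward saturation. Poor loading should show as a low maximum current. Choose whichever gives less ascorbate current relative to glutamate current at the concentrations in your extracts.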